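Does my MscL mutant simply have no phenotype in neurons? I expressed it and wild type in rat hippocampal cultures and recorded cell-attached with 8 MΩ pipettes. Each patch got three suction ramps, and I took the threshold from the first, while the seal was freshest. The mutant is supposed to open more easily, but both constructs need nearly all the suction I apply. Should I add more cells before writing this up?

Add more cycles per patch first. Early ramps often produce bursts of small events, called partial responses, which can start at much the same pressure in either construct. With repetition, these often give way to full responses, which are bigger, cleaner and shut abruptly on release. A sensitized mutant's threshold can then fall by almost half, so more first ramps may just repeat a misleading result.

Try about ten ramps to roughly 150 mmHg, continuing past flickers and allowing recovery each time. Settle the timing and cycle limit in pilots. Sort sweeps by shape without seeing genotype or pressure, and drop those that never regain baseline. Read the pressure where evoked current begins, average each class within each patch, and compare full thresholds with one value per cell.

Report partial thresholds separately, along with how many cycles conversion took and what fraction of patches never converted. Those patches contribute no full threshold.

Cytoskeletal resistance is the likely cause, though the evidence is slim. Check that excised patches match your full thresholds and that equally cycled reporter-only neurons lack similar currents.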